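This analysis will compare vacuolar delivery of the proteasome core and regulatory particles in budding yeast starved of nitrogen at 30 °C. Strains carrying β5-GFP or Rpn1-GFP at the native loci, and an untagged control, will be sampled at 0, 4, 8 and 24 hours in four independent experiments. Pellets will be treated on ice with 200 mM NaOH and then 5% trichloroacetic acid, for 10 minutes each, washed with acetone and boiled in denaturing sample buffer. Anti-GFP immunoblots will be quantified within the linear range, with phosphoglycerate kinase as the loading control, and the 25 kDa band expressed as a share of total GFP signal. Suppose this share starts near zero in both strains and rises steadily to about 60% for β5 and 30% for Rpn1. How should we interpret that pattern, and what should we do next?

GFP survives in the vacuole after its fusion partner is digested, so the 25 kDa share estimates how much of each tagged pool has been delivered there. Clipping during extraction could in principle produce the same band, but it would require active proteases or substantial chemical cleavage near the tag. Cold alkali followed promptly by acid precipitation and denaturation leaves little opportunity for either, even in starved cells rich in proteases. The identically handled zero-hour samples also show that the procedure itself releases almost no GFP. We will therefore treat the rise as cleavage in living cells.

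Because each share is calculated within a lane, differences in loading or fusion abundance largely cancel. We will plot it against time and compare the strains at 24 hours, using the four experiments as replicates. The values describe cumulative delivery, so they should not be quoted as rate constants.

The pattern indicates that nitrogen starvation sends both particles to the vacuole, with roughly twice as large a fraction of the core reporter delivered as of the regulatory reporter. This suggests that they are at least partly handled separately, since delivery solely as intact 26S complexes would give more similar shares. Next, we will repeat the time course in atg7Δ and pep4Δ strains to establish dependence on autophagy and vacuolar proteolysis, extend it to a second subunit of each particle, and use native gels to ask whether the particles separate before delivery.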